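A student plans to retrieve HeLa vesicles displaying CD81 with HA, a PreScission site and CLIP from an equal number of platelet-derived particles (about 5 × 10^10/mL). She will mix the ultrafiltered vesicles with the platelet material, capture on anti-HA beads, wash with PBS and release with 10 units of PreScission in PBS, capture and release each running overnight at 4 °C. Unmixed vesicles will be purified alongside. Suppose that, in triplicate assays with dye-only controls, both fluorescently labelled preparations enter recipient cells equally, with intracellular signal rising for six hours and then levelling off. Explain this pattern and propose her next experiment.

I first wonder whether purification alters uptake, since both preparations would share any damage. PreScission recognises a specific sequence that native surface proteins are unlikely to carry, and two nights in cold PBS are mild. Beads and tubes mainly cost yield, while reductant from the enzyme stock should be well diluted. Damage large enough to dictate uptake seems unlikely.

Platelet material could coat the vesicles or survive washing, but HA selection should remove most of it, and equal uptake suggests that any remainder has little effect.

The label could also mislead. Dye-only controls address free dye and aggregates, although an amine-reactive dye would also label residual protease, which should then be removed first. CLIP labelling avoids this, provided CLIP stays on the vesicle side of the cut.

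I read the result as showing that retrieval from platelet material leaves uptake comparable to that of identically purified, unmixed vesicles. The plateau most likely reflects entry balanced by degradation or export of label, or a dwindling supply. Next she should run a pulse-chase: at six hours, wash some wells, give others fresh vesicles in a second colour, and leave the rest alone. Falling signal after washing, with continued entry of the second colour, indicates turnover. Stable signal with renewed entry indicates depletion, while little new entry indicates saturation.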